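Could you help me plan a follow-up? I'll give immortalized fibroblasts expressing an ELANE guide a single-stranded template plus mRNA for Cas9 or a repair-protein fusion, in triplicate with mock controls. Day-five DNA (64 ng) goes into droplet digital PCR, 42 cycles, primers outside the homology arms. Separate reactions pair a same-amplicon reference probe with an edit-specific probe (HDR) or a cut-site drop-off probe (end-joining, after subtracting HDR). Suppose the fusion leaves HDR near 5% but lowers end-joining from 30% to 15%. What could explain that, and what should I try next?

The ratio of HDR to end-joining has doubled, but total detected editing has fallen from 35% to 20%, so you would have fewer indels without more corrected alleles.

Could the probes create that difference, given that they don't read sequence? Drop-off probes can miss some small changes, but both arms share the guide and assay, and the fusion would have to make about half the indels invisible. That is unlikely with a well-placed probe. Deletions that remove a primer site also go uncounted, but they would need to reach roughly 18% of all alleles, which is mainly worth considering if your fusion promotes extensive resection. Your 64 ng supplies roughly 19,000 genome copies, so counting noise is small. With consistent triplicates and clean mocks, I would take the drop as real.

That leaves two main explanations. The fusion may suppress mutagenic end-joining, so that more breaks are resealed perfectly and score as wild type. Alternatively, the larger construct may be expressed less well or cut less often, with HDR holding up because it is favoured at each break or limited by template supply.

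Next, titrate both mRNAs at matched molar doses with fixed template, check Cas9 protein levels, and include a fusion with an inactive repair domain. Plot HDR against end-joining. If a lower dose of ordinary Cas9 also gives 5% and 15%, reduced cutting is sufficient to explain it. If only the active fusion gives fewer indels at matched HDR, it is changing the repair outcome.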